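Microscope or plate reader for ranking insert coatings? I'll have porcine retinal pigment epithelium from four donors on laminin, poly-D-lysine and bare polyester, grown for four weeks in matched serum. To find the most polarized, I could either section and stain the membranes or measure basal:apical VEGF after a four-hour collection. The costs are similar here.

**Best answer:** One option looks at the cells themselves, while the other samples their output through the material under comparison. Anything that stands between a source and its collection point may alter the yield, and so pass for a difference in the source.

Basal VEGF has to get past your coatings, which may hold some back. Four hours may also be too short for apical clearance. The mechanism is unsettled, but well-polarized cells on coated inserts can give flat or inverted ratios, handing bare polyester an undeserved win.

Go with the microscope, and make it quantitative. Stain 10 µm frozen cross-sections for the membrane marker BEST1. For each side of the cell, divide summed fluorescence by signal area, then take basolateral over apical; above one is correct. Rank by the mean across your four donors, call a tie if the differences fall within their scatter, and use VEGF only as corroboration.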